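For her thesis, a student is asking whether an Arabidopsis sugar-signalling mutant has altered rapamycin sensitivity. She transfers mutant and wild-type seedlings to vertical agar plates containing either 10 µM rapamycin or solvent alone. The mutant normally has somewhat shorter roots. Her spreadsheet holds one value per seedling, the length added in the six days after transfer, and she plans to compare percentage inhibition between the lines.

**Why might her percentages miss a real difference?**

Rapamycin may inhibit for only the first day or two, possibly because it precipitates. Suppose two lines were inhibited by 60% and 30% for two days and then recovered. With constant control growth, their six-day totals would show just 20% and 10%, a gap much more easily lost in noise.

**What should she measure instead?**

She should repeat the assay, marking tips at transfer and once every 24 hours. For each line and day, R = mean length added on drug / mean length added on solvent. Using the mutant's own control allows for its slower growth, and using daily additions reveals when the drug stops working.

**Which days should she compare?**

She should use a single window in which the drug still acts on both lines, preferably chosen from a pilot. If R rebounds towards 1, that probably means days one and two, with recovery time reported separately. Fading has been described under very few conditions, so if her curves show steady inhibition, her spreadsheet is sufficient.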